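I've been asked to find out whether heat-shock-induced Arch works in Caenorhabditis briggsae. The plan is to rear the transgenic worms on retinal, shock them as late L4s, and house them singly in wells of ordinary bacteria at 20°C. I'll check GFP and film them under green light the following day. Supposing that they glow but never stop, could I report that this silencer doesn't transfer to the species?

Laying this out as a timeline, I see that a required supplement ends where synthesis of its protein begins. That leaves a race between loss of the free molecule and arrival of something to hold it. If loss wins, I get plenty of protein that can't function, and a fluorescent tag won't tell me.

My wells contain no added retinal, so any Arch would depend on leftovers. The error would be towards a false negative, and I could write off a species in which the tool works. This is only a suspicion, since I don't know how quickly C. briggsae loses retinal or makes Arch.

In C. elegans, though, this schedule gives essentially no paralysis. Free retinal there apparently falls short within about 6 hours, against about 12 for Arch to become fully effective. Retinal must be available while the protein is present. About 3 hours loads existing Arch, which then lasts at least a day unsupplemented.

I'll therefore start with three sets of wells: 500 µM retinal throughout, the proposed withdrawal, and no retinal ever. If timing is the obstacle, only the first should respond well. I'll also give the withdrawn worms retinal at 24 hours and retest after 3 hours, and again later, before reporting any failure.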